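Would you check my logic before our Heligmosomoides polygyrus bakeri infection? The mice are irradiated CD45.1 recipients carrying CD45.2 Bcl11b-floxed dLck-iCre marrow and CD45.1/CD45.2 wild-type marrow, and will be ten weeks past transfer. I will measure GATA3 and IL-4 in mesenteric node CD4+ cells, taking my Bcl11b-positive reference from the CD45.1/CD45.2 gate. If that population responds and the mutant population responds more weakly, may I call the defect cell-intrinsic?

Separate the donors by CD45 staining, exclude recipient cells, and compare GATA3+ IL-4+ frequencies among each donor's CD4+ cells, mouse by mouse. Bcl11b-positive cells mislead in this infection when they are the minority that keeps the protein inside a conditional knockout, because those cells are impaired along with the deleted ones. Your reference comes from a marked wild-type donor, so it cannot have undergone deletion, and it shares a host with the mutant cells. Go ahead and report a weaker mutant response as intrinsic.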